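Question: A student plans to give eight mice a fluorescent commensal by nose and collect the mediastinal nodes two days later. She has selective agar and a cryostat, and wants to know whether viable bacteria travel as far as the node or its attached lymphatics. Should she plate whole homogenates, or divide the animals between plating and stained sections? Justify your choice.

Model answer: Homogenisation mixes an organ's interior with everything on its surface. That produces an overestimate whenever the total is attributed to the interior alone. Nodes can yield up to about a thousand colonies from bacteria sitting almost entirely on the capsule or in attached tissue, which is why demonstrating entry takes compartment counts across whole sections as well as culture.

Her question, however, concerns arrival at the node or its lymphatics. The tissue she grinds is the destination she has specified, and culture is sufficient under those conditions.

She should plate all eight. She should homogenise each node with its attached vessels, spread it on selective agar, and report colonies of her strain per mouse as viable bacteria that reached that tissue by day two.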